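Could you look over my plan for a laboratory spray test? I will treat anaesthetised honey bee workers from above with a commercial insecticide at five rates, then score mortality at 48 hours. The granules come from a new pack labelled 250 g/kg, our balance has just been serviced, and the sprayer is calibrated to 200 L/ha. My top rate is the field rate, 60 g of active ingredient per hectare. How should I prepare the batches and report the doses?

Your results will be expressed per gram of active ingredient, yet the label is your only source for how much the granules contain. Actual content is often within a tenth of the label but can be off by a quarter or more either way. That would shift all five doses together, unnoticed by your balance or sprayer calibration. A weak pack makes the substance look safer, and a strong one exaggerates its toxicity. Evidence on the size of these discrepancies is limited, so measure your own.

1. Before dosing, have three representative portions assayed by validated liquid or gas chromatography against a certified standard. Check recovery and replicate agreement, and repeat anything surprising.

2. Weigh out product (g) = 1000 × R × V ÷ (D × C), where R is target rate (g/ha), V is batch volume (L), D is deposit (L/ha) and C is measured content (g/kg). If your pack held 200 g/kg, one litre at the top rate would need 1.50 g instead of 1.20 g.

3. Sample every stirred solution at loading and analyse it. An unexpected concentration suggests settling, degradation, or a preparation or assay error.

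4. Promptly weigh a sprayed, tared disc before, during and after each series. Each µL/cm² represents 100 L/ha.

5. Report delivered rate (g/ha) as measured concentration (g/L) × measured deposit (L/ha), and confirm that the top treatment reaches 60 g/ha.

6. Estimate ng/bee as 10 × delivered rate × 1.05 cm². This exposed area varies with the product, so for a specific figure, measure residues in extra bees frozen straight after spraying.

If the analyst is busy, freeze aliquots with spiked stability controls and correct the rates later. If analysis is unavailable, request the lot's certificate of analysis, call your rates nominal and add a higher one to cover a shortfall.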